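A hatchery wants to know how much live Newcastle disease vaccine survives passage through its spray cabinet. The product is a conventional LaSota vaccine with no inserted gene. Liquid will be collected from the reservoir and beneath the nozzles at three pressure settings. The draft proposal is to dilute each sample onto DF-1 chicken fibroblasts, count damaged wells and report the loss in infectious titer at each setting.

The analysis will use adherent Vero cells in serum-free VP-SFM with glutamine, subject to a pilot. Chicken origin does not make DF-1 a good indicator. Infected wells may look normal, making live spray appear inactive. HEK293 can also undercount because changes may be confined to lone rounded cells.

This preference comes from limited experience with recombinant vectors, and visibility depends on the virus and medium. The pilot will compare cells and media in triplicate with the hatchery's own vaccine, since a GFP substitute could mislead. We will keep the system giving prompt, distinct damage, the highest titer and intact controls.

Wells seeded the previous day with 15,000 cells will receive 100 µL of tenfold dilutions in place of their medium, eight wells each. Samples and mocks will contain 1 µg/mL TPCK-trypsin. Following 4 and 7 days at 37°C, clumping or monolayer disruption beyond mocks will count as infection.

Taking the last uniformly positive dilution as 10^−x, and S as the total of positive fractions there and at greater dilutions, log10(TCID50/mL) equals x + S + 0.5. Loss will be the reservoir value minus the nozzle value.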